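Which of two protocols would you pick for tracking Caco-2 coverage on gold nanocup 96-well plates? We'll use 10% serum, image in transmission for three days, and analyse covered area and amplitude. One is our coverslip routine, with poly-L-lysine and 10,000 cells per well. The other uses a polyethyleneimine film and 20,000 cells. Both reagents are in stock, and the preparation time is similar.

You are moving a routine from a method that sees whole cells to one that senses only their undersides. When a measurement is restricted to a narrow zone, a preparation that was good enough to keep the sample in place may put too little of it within range. On a coverslip, a rounded, isolated cell is still easy to see. On nanocups it contributes little, so your routine could give low amplitudes and make early coverage look worse than it is.

I'd start with the second protocol. Both coatings are positively charged, so you couldn't deduce the ranking, but polyethyleneimine (PEI) can give Caco-2 better attachment and stronger signals than poly-L-lysine, collagen IV or bare gold with serum. Seeding at 10,000 can give a sparse signal, whereas 20,000 tends to be stable, though it may not be the optimum. Results from different labs don't all agree, so cross both coatings and bare gold with both densities on your first plate.

Use 50 µL of sterile 100 µg/mL PEI per well for two hours at 37°C, and coat the blanks too. Wash twice with sterile water, as unbound PEI is toxic. Record your baseline in warm medium, then replace it with 100 µL containing 20,000 cells.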